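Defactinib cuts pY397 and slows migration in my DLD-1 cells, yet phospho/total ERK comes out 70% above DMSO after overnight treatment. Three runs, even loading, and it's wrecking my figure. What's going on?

The rise is probably real. FAK inhibitors can push phospho-ERK above baseline even as pY397 and migration fall, though in other lines it drops or holds steady. DLD-1 cells carry mutant KRAS, so they needn't rely on FAK for ERK activity, and lost negative feedback or adaptation of receptors such as EGFR could explain the overshoot. An off-target effect is the next candidate, since defactinib also inhibits PYK2 and other kinases.

The rise may start within an hour, so check 0.5, 2, 6 and 24 hours with matched DMSO. A late rise favours adaptation, while an early one fits either feedback or an off-target effect. Erlotinib cotreatment will test EGFR's role. To check specificity, use the lowest dose that suppresses pY397 and compare with PF-573228 or FAK siRNA.

Keep the result in your figure, because it shows that migration slows without a fall in bulk ERK phosphorylation. Adding trametinib at around 10 to 30 nM, alone and with defactinib, would tell you whether ERK supports the remaining movement.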